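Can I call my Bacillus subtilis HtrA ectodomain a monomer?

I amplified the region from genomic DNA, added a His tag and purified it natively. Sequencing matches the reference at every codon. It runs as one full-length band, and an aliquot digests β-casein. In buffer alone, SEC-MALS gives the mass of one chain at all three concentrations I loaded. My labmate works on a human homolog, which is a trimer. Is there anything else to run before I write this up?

A sizing result belongs to the exact sequence that was injected. That causes trouble when an HtrA has had its catalytic serine swapped for alanine, since the swap can produce oligomers that the natural enzyme does not form at rest. Your sequence matches the reference, and the protein is intact and active, so you have already measured the right thing. Go ahead and report a monomeric soluble ectodomain, stating your buffer and concentrations. Gram-positive HtrA ectodomains can be monomers, and the human trimer is no reason to doubt yours.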